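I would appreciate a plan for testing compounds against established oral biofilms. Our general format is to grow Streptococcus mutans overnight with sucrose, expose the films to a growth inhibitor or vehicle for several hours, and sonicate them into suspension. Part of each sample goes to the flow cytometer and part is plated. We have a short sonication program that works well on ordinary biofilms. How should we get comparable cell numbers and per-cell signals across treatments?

A clump registers as one colony or one cytometer event, and treatment can change how many clumps survive sonication. Stressors such as xylitol and caffeine can toughen these biofilms within four hours, apparently through GbpC, a lectin that links cells to existing glucan. Inhibited growth does not rule this out. Your short program could therefore exaggerate killing, while gating could remove the strongest responders.

1. Prepare pilot films for every treatment and vehicle.
2. Sonicate them cold for 4, 8, 12 or 16 cycles of 10 seconds on and 10 seconds off.
3. Photograph at least three transmitted-light fields per sample. Divide the area of objects larger than a pair by total cell area, bearing in mind that thick clumps are underestimated.
4. Adopt, for all groups, the shortest program that disperses the most stubborn one.
5. Verify that aggregation is similarly low throughout and that controls retain their viability and fluorescence.

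The evidence for toughening comes from one strain background in vitro, so let the pilot decide whether your compounds cause it.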